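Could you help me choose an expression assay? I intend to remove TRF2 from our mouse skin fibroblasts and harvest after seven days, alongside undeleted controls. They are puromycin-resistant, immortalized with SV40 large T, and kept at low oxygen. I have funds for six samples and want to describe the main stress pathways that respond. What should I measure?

In choosing, watch for any pathway you might omit because it is inhibited. A remnant of activity can have large effects: yeast carrying a repressed gene for a potent enzyme can still grow poorly, probably because a little gets made.

Large T is your imperfect repressor. Prolonged signalling from uncapped ends probably activates enough p53 despite it, so omitting that pathway could lose one of your strongest hits.

Don't regard the line as p53-null. Expect p53 targets to rise and proliferation to stop. Sequence three cultures per group, test the ranked genes for Hallmark p53 and senescence enrichment, and confirm Cdkn1a, Mdm2 and Gdf15 by qPCR. Look for agreement among them before saying anything about p53 status, since Cdkn1a can rise independently.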